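Seeing few neurons fire in an auditory brain slice, a hasty reader might decide that the stimulated pathway drives few cells directly. But if the current was lowered to avoid network bursts, which a few excitable cells probably ignite, most direct targets may never have reached firing threshold.

Dark cerebellar neurons invite a similar error. In a labelling system where one vector activates a second, fluorescent one, an activator dilution suited to the hippocampus leaves Purkinje cells unlit even when infected. They probably need more copies. In each case, a setting tailored to sensitive responders conceals the less sensitive ones.

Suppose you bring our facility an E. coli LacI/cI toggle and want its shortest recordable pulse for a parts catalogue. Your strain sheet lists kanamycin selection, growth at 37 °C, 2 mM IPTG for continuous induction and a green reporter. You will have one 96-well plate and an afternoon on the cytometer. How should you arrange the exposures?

The only input strength on hand was established under the most forgiving conditions. Reusing it risks blank results wherever more drive is needed. IPTG is your current or activator, and briefly exposed cultures are your silent neurons, so a simple time course could put far too long a minimum in the catalogue. The slice also needs its bursts suppressed when stimulated strongly. Your side effects are different: possible growth impairment and inducer carryover.

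We ask users to vary dose and time together, since a toggle's minimum pulse changes with concentration. Fivefold more inducer can turn hours into about 30 minutes, although that figure may not transfer to your circuit. Lay out 2, 5, 10 and 20 mM against 15, 30 and 60 minutes and one proven long exposure. Compare growth across doses, wash twice, and grow without IPTG for several doublings. Pulse a construct lacking the feedback repressor alongside, which should end up off. Gate on uninduced cells, and list each minimum with its concentration, switched fraction and time since washout.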